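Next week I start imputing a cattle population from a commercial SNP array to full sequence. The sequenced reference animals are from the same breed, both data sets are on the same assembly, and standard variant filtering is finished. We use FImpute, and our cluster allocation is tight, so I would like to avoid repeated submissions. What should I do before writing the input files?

Sequence variants pile up in some regions that arrays barely cover, leaving too few markers to identify haplotypes. A few such megabases can make FImpute abandon a whole chromosome, even after standard filtering.

Tally variants and array markers per 1-Mb window first. Mark windows with few markers and many variants relative to the chromosome median, as no threshold is established. Should a chromosome fail, drop its worst block from both genotype sets and the map, reindex and resubmit. Report that block as untested. Keep the remaining windows marked, because they may impute poorly in completed runs.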